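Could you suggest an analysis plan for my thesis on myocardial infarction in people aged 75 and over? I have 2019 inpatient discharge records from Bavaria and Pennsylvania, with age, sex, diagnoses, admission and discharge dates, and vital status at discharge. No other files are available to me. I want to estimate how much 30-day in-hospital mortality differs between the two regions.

Whether someone who dies just after reaching hospital appears in inpatient data depends on billing rules. Bavarian hospitals normally bill an inpatient stay, while Pennsylvanian hospitals may bill an outpatient visit. Roughly a quarter of hospital infarction deaths happen on the arrival day, so a direct comparison can favour Pennsylvania simply through omission.

Confirm the local rules and compare the share of deaths on day zero. Then, since you cannot retrieve missing patients, remove every same-day stay from both regions, whether the patient lived or died. Find these by matching admission and discharge dates, because recorded durations may be rounded up.

With N cases, D hospital deaths within 30 days, N0 same-day stays and D0 same-day deaths, calculate both D/N and (D − D0)/(N − N0). Standardize each by age and sex, treat transfers identically, and show both regional ratios. Repeat for ST-elevation cases.

Explain in your thesis that the restricted rate understates mortality, drops deaths that early care might influence, and leaves in brief overnight stays. Neither ratio alone measures quality of care.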